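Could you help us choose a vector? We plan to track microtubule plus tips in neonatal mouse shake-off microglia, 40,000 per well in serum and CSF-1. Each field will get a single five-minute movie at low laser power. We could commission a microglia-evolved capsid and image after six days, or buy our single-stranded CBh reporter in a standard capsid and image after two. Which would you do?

Bleaching is unlikely to decide this, with just one gentle movie per field. Look instead at the premise of the costlier route, which is that a cell type known as difficult will be difficult in your dish. Susceptibility belongs to a particular tool meeting cells in a particular condition, and it often changes when either does. By applying the usual view of microglia and AAV, you might buy a custom preparation, triple your wait, and then credit both for comets you could have had anyway.

I would try the standard route, specifically AAV-DJ. In cultures like yours it can give even, low expression within two days, with no detectable increase in inflammatory markers. Nobody knows why, and one lab's success sits beside mixed results from others, so test your lot first.

Aim for 5 × 10^4 genomes per cell, or 2 µL per well at 10^12 genomes/mL, and bracket that threefold each way. Run Nos2, Ptgs2 and Il1b qPCR on virus-only, untreated and LPS wells. At two days, choose the lowest dose giving trackable comets, even if the cells look dim.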